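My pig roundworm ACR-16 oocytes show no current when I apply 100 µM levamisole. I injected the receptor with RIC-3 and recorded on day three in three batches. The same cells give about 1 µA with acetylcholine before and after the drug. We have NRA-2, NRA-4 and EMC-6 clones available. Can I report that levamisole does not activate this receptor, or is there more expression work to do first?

Report that levamisole produced no detectable activation at 100 µM under your conditions. A blank recording is misleading when a receptor barely expresses, particularly after several candidate helpers have been pooled, because they can cancel each other's benefit. That is when you would add them to RIC-3 individually. Your cells received only RIC-3 and give about a microampere with acetylcholine, so functional receptors are plentiful before and after the drug. Keep your current mix, show the bracketing acetylcholine responses, and state the number of oocytes and your detection limit.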